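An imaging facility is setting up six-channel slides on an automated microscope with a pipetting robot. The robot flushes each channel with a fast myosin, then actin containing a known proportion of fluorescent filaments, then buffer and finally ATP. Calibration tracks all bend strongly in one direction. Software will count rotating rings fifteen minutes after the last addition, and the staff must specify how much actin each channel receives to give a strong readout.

The usual way to strengthen a readout is to load more material, but here that can erase it. The count reflects filaments that have both joined their neighbours and turned out of the flush-aligned streams before imaging. Higher density helps joining but seemingly obstructs turning out, so counts drop long before binding saturates. The best compromise lies near the threshold for collective movement. Adjust loading until visible filaments per µm², divided by the fluorescent proportion, equal about 15; rings should then mature in roughly ten minutes. This figure is provisional, so bracket it across spare channels.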